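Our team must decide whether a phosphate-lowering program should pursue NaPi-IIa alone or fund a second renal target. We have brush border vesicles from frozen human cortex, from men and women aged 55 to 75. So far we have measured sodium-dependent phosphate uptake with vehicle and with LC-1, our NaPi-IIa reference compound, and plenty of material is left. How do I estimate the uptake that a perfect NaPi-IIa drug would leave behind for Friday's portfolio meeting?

In human kidney vesicles, the uptake that LC-1 removes belongs to the whole SLC34 family: NaPi-IIa, NaPi-IIb and NaPi-IIc. Using it as your benchmark would exaggerate a selective drug's effect by around 20–40 percentage points, possibly doubling it at your donors' ages. It would also hide the very activity a second program might target. Your present data support only a total SLC34 figure, so add the selective NaPi-IIa inhibitor BAY-767.

1. Titrate BAY-767 and LC-1 in your vesicles from 1 nM to 100 µM. Expect the strongest block with 100 µM in the uptake solution. Neither dissolves above that, so check whether the curves flatten.
2. Assign portions of every preparation to vehicle, BAY-767 and LC-1. Run triplicates in both NaCl and KCl, holding DMSO at 1%.
3. Measure uptake for ten seconds at 25°C and pH 7.4, within the linear phase.
4. Subtract the matching KCl uptake from each NaCl uptake to get V (vehicle), S (BAY-767) and P (LC-1).
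5. Confirm that V ≥ S ≥ P within error, and that both compounds spare sodium-independent phosphate uptake and sodium-dependent leucine uptake.
6. Calculate NaPi-IIa as 100 × (V − S)/V, NaPi-IIb/c as 100 × (S − P)/V, and non-SLC34 transport as 100 × P/V. Work donor by donor, keeping sexes and age groups apart.

A perfect NaPi-IIa drug would leave 100 × S/V percent of uptake. The NaPi-IIb/c share is the extra reduction available from covering the rest of the family, so base your second-target discussion on that.

Tell the meeting that incomplete block by BAY-767 would inflate this extra share, while cross-inhibition would shrink it. The assay cannot distinguish NaPi-IIb from NaPi-IIc, although staining favors NaPi-IIc, and it does not measure reabsorption in patients. Human reference values come from few kidneys, so give your own donors' results priority.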